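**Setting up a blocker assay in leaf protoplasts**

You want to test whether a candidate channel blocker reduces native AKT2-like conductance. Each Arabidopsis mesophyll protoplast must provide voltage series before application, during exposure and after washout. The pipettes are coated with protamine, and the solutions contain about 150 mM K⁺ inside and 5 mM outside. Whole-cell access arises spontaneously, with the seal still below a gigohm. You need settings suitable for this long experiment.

**Likely trouble.** A standard assay holds near E_K, at about −70 mV, throughout perfusion. In leaf protoplasts that break in without a gigaseal, sustained negative voltage often causes escalating inward current and cell loss. You could easily blame the compound.

**Remedy.** Spend all waiting time at a command of 0 mV, even though the channels stay open there.

1. Select 0 mV before the pipette meets the cell.
2. Let the current shrink and become steady, allowing about ten minutes. Do not start dosing if inward current is building.
3. Use small steps to check access and input resistance, because poor seals also pass little current near zero. Repeat this before each series.
4. Disable leak subtraction, which would remove part of the current you hope to block.
5. Step from +120 to −160 mV at 20 mV intervals for one second each. Cells tolerate these short negative pulses. Append a 30 ms ramp from +70 to −70 mV to every step.
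6. Go back to 0 mV for 20–30 seconds between sweeps, and remain there during wash-in and washout.

**Analysis.**

1. Apply your junction correction, which can be about −23 mV with gluconate inside and dilute chloride outside.
2. Check the ramps for linearity and divide their current–voltage slopes by membrane area to obtain G.
3. For each cell and condition, fit G = G_b + (G_max − G_b)/(1 + exp[zF(V − V½)/RT]), where V is corrected step voltage, V½ is the midpoint and z is gating charge. Compare the plateau minus background, G_max − G_b, across conditions.
4. Locate the reversal potential at the intersection of the ramp currents, and check that extra bath K⁺ shifts it positively. Reversal well positive of E_K implies that other ions contribute.

**Confidence.** Support for this hold is informal and comes from one laboratory using protamine-coated pipettes. Run vehicle-only cells to see whether drift and survival are acceptable over your full assay.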